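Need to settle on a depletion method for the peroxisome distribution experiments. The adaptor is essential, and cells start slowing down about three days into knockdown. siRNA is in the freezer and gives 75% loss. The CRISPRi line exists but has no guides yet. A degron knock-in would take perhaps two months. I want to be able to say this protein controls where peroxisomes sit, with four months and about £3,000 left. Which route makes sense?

I'd start the degron now and run siRNA while it is being made. Because the adaptor is essential, redistribution after days of knockdown could just reflect sick cells. A shift within hours that reverses on washout supports your claim much better. CRISPRi would be as slow as siRNA.

Use dTAG, which needs only one knock-in, and allow roughly £1,500 if made in-house. Tag the end least likely to disrupt binding, and keep two homozygous clones with normal growth and peroxisome distribution. Try 100 to 500 nM dTAGV-1, blotting and imaging at 0, 2, 6 and 24 hours, alongside DMSO and treated parental cells. Recovery after washout can be slow, so also rescue with untagged adaptor.

Meanwhile, establish the assay at 48 hours of siRNA, before growth slows. Measure peroxisome distance from the nucleus, normalised to cell size, and check microtubules and another organelle for general disruption. A negative result here shouldn't stop you, since the remaining 25% may suffice.

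If there is no usable clone by week ten, finish with two independent siRNAs and an siRNA-resistant rescue. Order three CRISPRi guides early as cheap insurance if you need deeper depletion.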